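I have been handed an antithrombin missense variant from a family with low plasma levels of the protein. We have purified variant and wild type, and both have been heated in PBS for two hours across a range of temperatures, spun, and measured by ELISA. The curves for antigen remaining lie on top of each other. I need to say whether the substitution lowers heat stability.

I cannot say no yet. Cells are packed with macromolecules, which favours self-association, so dilute PBS can hide a defect. I will mix each protein 1:3 with either buffer or 40% (w/v) Ficoll 70, giving 250 μg/ml protein with no Ficoll or 30%. I will heat all four together in triplicate, spin, and normalize each to its own 4°C control. Then I will compare the variant-minus-wild-type midpoint between media, with confidence intervals. A more negative value in Ficoll means PBS understated the defect. How often that happens is unknown, so I must measure it.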